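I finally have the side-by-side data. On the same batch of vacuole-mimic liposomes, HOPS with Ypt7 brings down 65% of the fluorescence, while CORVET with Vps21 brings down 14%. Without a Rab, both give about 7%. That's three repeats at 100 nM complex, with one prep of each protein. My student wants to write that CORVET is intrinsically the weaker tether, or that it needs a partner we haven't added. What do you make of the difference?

My best bet is that your liposomes have too little PI3P for CORVET, and neither claim is supported yet. Above background you have 58 points against 7, but three repeats with one prep each only establish that those preps differ.

Vacuole mimics usually contain 1 to 2 mol% PI3P. HOPS tolerates varied lipids, whereas CORVET needs about 10% to tether efficiently. First compare both on 1, 5 and 10% PI3P, replacing PC, since the exact requirement may shift with your conditions. Use the full vacuole mix with dilinoleoyl lipids, as palmitoyl-oleoyl or plain PC/PE versions can fail even with high PI3P. Then titrate complex from 25 to 400 nM at two Rab densities.

Next is poor Vps21 loading or nucleotide exchange, which the HOPS result doesn't control for. Third is a partly inactive CORVET prep, so check Vps3 and Vps8 stoichiometry, look for aggregation by gel filtration, and make a second prep.

If the new lipids don't help, flotation is the quickest way to separate these, so blot for Rab and complex. Little Vps21 means fixing the loading. If Vps21 floats without CORVET, test binding to GST-Vps21 with GTPγS versus GDP: specific binding clears the complex and points to the membrane or exchange step. If both float, image the reaction, since small clusters may escape pelleting.

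Purified CORVET can tether Vps21 membranes of suitable composition, so I'd pursue a missing partner last. For now, your student can write that CORVET gave less pelleting than HOPS under these conditions.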